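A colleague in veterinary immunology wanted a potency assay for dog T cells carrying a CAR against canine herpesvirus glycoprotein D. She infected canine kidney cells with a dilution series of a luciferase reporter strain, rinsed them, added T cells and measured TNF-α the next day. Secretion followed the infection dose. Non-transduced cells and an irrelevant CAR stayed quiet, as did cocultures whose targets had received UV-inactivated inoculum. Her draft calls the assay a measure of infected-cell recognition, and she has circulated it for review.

A curve like this arises whenever more inoculum leads to more antigen within reach of the CAR. Here that happens in two ways, because both infected cells and the virions they release carry glycoprotein D. Virions can activate a CAR by themselves, and neither rinsing nor inactivated inoculum accounts for progeny released during coculture. The evidence for this comes from few systems, so she should test her own receptor.

1. Above all, leave out the kidney cells. Give 50,000 T cells purified virions at zero and 0.5–8 infectious units per cell, and assay supernatant at 24 hours. Compare specific CAR, irrelevant CAR and non-transduced cells, with anti-CD3/CD28 suitable for dogs as the positive control. If only the specific CAR responds to virus, it recognises particles.

2. Run qPCR on infected-culture supernatant at every dose. Similar TNF-α from cocultures and genome-matched virion wells would mean particles could explain the signal. Subtraction is unsafe because the stimuli may not be additive.

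3. Stain unpermeabilised targets over several days to choose the coculture day. Permeabilised staining includes protein the CAR cannot reach.

4. After six hours of coculture, divide supernatant luciferase by that from infected wells without T cells. A ratio above the non-transduced control indicates recent lysis.

5. If viral load falls, transfer cell-free coculture supernatant to other infected cells, with and without cytokine-neutralising antibodies. Cytokines can restrain virus without any killing.

6. Express an unrelated antigen on the targets and test its matching CAR across infection doses. A falling response suggests suppression, which virion stimulation might conceal, although such masking is unproven.

For now, her assay measures a response to cell-associated antigen, virion-associated antigen or both. Surface staining together with specific lysis would support saying that the CAR recognises infected cells.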